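Anyone who handles fat cells assumes that they float. But those grown from mouse marrow stromal cells can sink, probably because they hold too little lipid. Skim the tube, discard the pellet, and you've lost the cells you wanted.

Now take peptides filtered from wound fluid. With urea alone, the filtrate shows misleadingly little variety, probably because many peptides cling to retained proteins or the membrane. In both cases, the way you collect decides what you see.

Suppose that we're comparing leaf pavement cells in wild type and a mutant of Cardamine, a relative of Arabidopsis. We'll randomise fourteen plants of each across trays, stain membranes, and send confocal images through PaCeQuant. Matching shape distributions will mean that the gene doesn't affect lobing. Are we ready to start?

Well, the software is collecting too, and a choosy collector returns a distorted sample. Its outlines are our skimmed layer or filtrate, and the unoutlined cells are what's left behind. In Arabidopsis, those seem disproportionately large and highly lobed. We should suspect that here, in which case a smoother mutant would stand out while a more-lobed one might look normal.

Happily, our discards are still in the pictures. Before believing a match, draw diagonals and trace every complete, focused cell they touch, blind to genotype, sixty or more per genotype in each replicate. Ask whether the program skipped the more lobed of those cells. If it did, base your comparison on the traced area, circularity and solidity.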